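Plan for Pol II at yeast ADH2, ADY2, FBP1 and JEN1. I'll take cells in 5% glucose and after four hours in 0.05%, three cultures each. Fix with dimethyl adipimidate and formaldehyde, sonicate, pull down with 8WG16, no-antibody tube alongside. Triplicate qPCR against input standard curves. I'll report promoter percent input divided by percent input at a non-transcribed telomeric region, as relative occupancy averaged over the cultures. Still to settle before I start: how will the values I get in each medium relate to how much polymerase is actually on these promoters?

The obvious reading is that the values will follow promoter-bound polymerase. All four genes are strongly glucose-repressed, so I expect values near background, roughly 1, in 5% glucose, and clearly higher values after four hours in 0.05%, when Snf1 has enabled Adr1 and Cat8 to activate them.

The denominator could undo this. Telomeric chromatin may shear or be recovered differently from promoter chromatin. Unusually low recovery there would make an empty promoter look occupied, and unusually high recovery could hide weak binding. How much could that do here? Percent input already corrects for how much of each sequence is in the extract, and the standard curves deal with primer efficiency. Any remaining fixed bias multiplies the values in both media by the same factor. A twofold bias, for example, would turn 1 and 10 into 2 and 20, leaving the induction unchanged.

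To create or erase the induction, telomeric recovery would have to change between media, independently of general background, by about as much as the promoter signal does. That is unlikely for a region untranscribed in both, compared with promoters going from tightly repressed to strongly active. The raw telomeric percent inputs and no-antibody tubes will also show me the background in each medium. I wouldn't interpret a small departure from 1 as poised polymerase in any case.

The antibody suits the question, since 8WG16 favours the hypophosphorylated CTD of polymerase recruited to promoters. The numbers are population-averaged enrichments, so they won't give molecules per promoter, and comparisons are strongest for the same promoter across media.

I'll keep the normalisation and report the mean and spread of the three cultures. The straightforward reading holds: near-background values in high glucose mean little or no detectable Pol II, and higher values in low glucose mean more polymerase on those promoters.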